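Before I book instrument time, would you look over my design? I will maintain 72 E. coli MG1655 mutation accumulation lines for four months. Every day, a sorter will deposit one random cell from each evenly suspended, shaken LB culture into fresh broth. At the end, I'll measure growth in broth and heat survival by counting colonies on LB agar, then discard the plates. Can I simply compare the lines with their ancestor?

A hasty verdict would blame slow growth or improved heat survival on colony sampling, and would be wrong here. That problem arises when E. coli lines are repeatedly propagated from one region of agar colonies, where centers yield slower, more stress-tolerant lines than edges.

Your transferred cells come from uniform broth, which has no center or edge to select them or mutate them differently. Your only colonies are counted and thrown away. Book the sorter, run the transfers as designed, and compare growth and survival with the ancestor.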